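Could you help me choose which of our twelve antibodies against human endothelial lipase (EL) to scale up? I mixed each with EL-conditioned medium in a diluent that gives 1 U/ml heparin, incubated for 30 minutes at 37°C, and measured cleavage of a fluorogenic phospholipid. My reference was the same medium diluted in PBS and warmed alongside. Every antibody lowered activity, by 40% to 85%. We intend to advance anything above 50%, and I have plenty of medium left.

A shortlist drawn from those percentages could include antibodies that barely work. Your antibody wells received heparin and your reference did not. At 1 U/ml and 37°C, heparin can shorten the half-life of soluble EL from roughly 25 minutes to roughly 15. After half an hour, that leaves about 25% of the starting activity instead of 44%, which looks like 40% inhibition with no antibody at all. Dividing by starting activity will not fix it.

The essential repair is a reference that spends the same time in the same heparin.

1. Add up the heparin in each well, including any from harvesting, and equalize it between antibody wells and their reference.
2. Prepare EL alone, EL with heparin, EL with antibody, and EL with both, in otherwise identical buffer. Keep everything cold until you start.
3. Incubate at 37°C and sample at 0, 5, 10, 20, 30 and 60 minutes. Read at room temperature, taking the blank-subtracted linear slope as activity.
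4. Fit ln(activity) against time, leaving out readings near background. The half-life is ln(2) divided by the magnitude of the slope. If the plot bends, interpolate the time to half activity.
5. Add heparin to an untreated aliquot just before reading. An immediate drop suggests assay interference, while a gap that needs incubation indicates faster decay.
6. Calculate inhibition as 1 − (activity with antibody / activity without antibody), at the same time and heparin concentration. Apply your cutoff to these values.

If heparin alone leaves 60% of your old reference activity, an apparent 55% inhibitor really inhibits by 1 − 0.45/0.60, or 25%. Use your own controls for the actual calculation, because the half-lives above rest on limited evidence. Hold the scale-up until you have them.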